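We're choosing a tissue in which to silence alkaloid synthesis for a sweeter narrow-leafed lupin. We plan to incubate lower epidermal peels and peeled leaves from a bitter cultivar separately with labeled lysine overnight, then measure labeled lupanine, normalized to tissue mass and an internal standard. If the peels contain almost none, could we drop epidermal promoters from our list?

The obvious objection is that peels provide much less material, but your normalization to mass accounts for that. I'm more concerned that you would judge a tissue's normal role after a night away from its organ. Isolation is itself a treatment, and it can alter what cells make or retain.

Your peels are a known example. They lose nearly all their alkaloids within six hours in medium, for reasons still unresolved, although the epidermis is a major producer. An empty peel could thus persuade you to discard the very promoters you need.

Keep the leaf whole while it labels. Supply 5 mM labeled lysine through the cut petiole, and peel and freeze only at harvest, taking three or more leaves at 0, 6, 10, 18 and 24 hours. Look for the tissue that leads in labeled lupanine and percent labeling without simply receiving more labeled lysine. Before choosing a promoter, confirm by quantitative PCR on fresh samples that this tissue expresses the biosynthetic genes.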